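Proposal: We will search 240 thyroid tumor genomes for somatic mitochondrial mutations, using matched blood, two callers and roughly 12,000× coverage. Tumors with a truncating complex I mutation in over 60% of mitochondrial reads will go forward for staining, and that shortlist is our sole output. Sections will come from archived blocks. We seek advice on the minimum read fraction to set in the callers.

Review: Searching many positions and accepting each mismatch invites a familiar problem, since a slight tendency to err, given enough opportunities, can supply most of the rare findings. In tumor mitochondrial DNA, artifacts rich in T>G can pass deep sequencing, paired callers and a matched normal at fractions of 1–5%. A study of mutation burden could therefore overcount badly, and should default to 5%.

For those errors to mislead, however, they must enter the quantity that decides the result. Here a tumor qualifies only through a mutation above 60%. Giving it ten false calls at 2% would neither put it on the list nor take it off. Cutoffs of 1% and 5% will select identical tumors, so the applicants can use an ordinary 1% setting and proceed to staining.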